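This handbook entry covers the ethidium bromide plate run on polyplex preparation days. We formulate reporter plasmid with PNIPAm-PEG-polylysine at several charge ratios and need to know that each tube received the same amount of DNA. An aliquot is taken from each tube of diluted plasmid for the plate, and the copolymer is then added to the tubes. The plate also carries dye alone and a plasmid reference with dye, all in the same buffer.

A blank must share whatever alters its sample's background. These copolymers can quench ethidium, perhaps by a quarter, so wells containing them need polymer-plus-dye blanks at matching concentrations. These aliquots are drawn before polymer is added, so ordinary subtraction is correct.

1. Subtract dye alone from every reading, because all wells share that background.
2. Divide each net reading by the net reference and multiply by 100, which puts the tubes on one scale.
3. Remake tubes that miss the target, because the DNA amount affects the charge ratio.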